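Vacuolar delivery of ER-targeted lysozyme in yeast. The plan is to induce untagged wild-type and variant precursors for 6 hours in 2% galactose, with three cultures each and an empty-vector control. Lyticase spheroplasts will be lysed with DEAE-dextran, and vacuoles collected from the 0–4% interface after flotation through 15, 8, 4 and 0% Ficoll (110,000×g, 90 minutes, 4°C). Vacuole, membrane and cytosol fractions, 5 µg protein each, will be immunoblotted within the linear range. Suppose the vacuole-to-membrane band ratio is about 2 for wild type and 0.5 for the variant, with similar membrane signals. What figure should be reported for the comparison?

Loading 5 µg per lane measures lysozyme per unit of protein in each fraction. Vacuoles contain only a small share of cellular protein, so their lane represents many more cells than the membrane lane. A ratio of 2 therefore does not mean that two thirds of the lysozyme is vacuolar. This scaling cancels between wild type and variant provided the fractions have similar composition, which is reasonable for the same host and induction. A difference in vacuole yield alone is removed by equal protein loading.

ER carried up with the vacuoles would contribute an additive signal, which does not cancel. However, the similar membrane signals suggest similar contamination in both preparations, and that would shrink the contrast. For illustration, subtracting 0.1 from each ratio changes fourfold to nearly fivefold. Creating the whole difference would take heavy contamination specific to wild type, which is unlikely after identical flotation. Blotting for Dpm1 and Vph1 would confirm comparable purity.

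Survival after arrival also need not cancel, since vacuolar proteases could remove one protein faster than the other. Explaining the entire result this way would require at least roughly fourfold faster turnover of the variant. That is credible for a strongly destabilised lysozyme, although nothing given identifies this variant as one. It would leave the measured accumulation valid but change its explanation, so a claim about transport rate would need the comparison repeated in a pep4Δ strain.

The figure to report is 2 divided by 0.5, an approximately fourfold lower vacuole-to-membrane enrichment for the variant, or about 25% of wild type. With similar membrane signals, the difference lies in the vacuolar fraction. It should be described as relative vacuolar accumulation at 6 hours on an equal-protein basis, with both underlying ratios shown.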